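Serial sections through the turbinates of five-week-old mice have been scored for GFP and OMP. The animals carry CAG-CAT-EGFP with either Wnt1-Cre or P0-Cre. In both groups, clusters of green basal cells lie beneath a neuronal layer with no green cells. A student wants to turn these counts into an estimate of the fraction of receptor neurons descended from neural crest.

Let f be the true fraction. To be counted, a descendant must have a history of Cre expression, with probability d. Its reporter must then have recombined (r), remain expressed (e) and be detected (s), each probability being conditional on the preceding events. Ignoring false positives, the labelled fraction is

L = f × d × r × e × s.

Switching drivers probes d. If the reporter makes r × e × s nearly zero in neurons, both drivers give L ≈ 0 whatever f is. Green neighbours cannot help, because these factors depend on cell type. Thus CAG-CAT-EGFP can miss receptor neurons with both drivers, although P0-Cre with ROSA26-lacZ labels a portion.

Therefore, hold the driver fixed and add ROSA26-lacZ. For each reporter, estimate e × s as the labelled share of OMP-positive cells at five weeks after germline recombination. An efficient ubiquitous Cre acting at your driver's stage approximates r × e × s. Only when both approach one does L ≈ 0 imply f × d ≈ 0.

Which factor fails remains unproven, and evidence across labs is mixed, so measure these controls yourself.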